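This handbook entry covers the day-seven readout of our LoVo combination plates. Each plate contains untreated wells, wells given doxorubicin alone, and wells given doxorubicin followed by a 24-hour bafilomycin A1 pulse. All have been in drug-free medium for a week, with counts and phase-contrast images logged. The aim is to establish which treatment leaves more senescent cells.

Most people would reach for SA-β-gal, but bafilomycin can almost erase that stain even now, mimicking clearance.

1. Record staining separately, because any score requiring it will also fail.
2. Give EdU for 24 hours to reveal cycling cells.
3. Count EdU-negative cells exceeding untreated 95th percentiles for area and p21, since these features need no lysosomal enzyme.
4. Measure the fraction and number above 4C with propidium iodide and RNase, because persisting polyploid cells argue against clearance.
5. Check that imaging and staining agree in doxorubicin-only wells, since this score needs local validation.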